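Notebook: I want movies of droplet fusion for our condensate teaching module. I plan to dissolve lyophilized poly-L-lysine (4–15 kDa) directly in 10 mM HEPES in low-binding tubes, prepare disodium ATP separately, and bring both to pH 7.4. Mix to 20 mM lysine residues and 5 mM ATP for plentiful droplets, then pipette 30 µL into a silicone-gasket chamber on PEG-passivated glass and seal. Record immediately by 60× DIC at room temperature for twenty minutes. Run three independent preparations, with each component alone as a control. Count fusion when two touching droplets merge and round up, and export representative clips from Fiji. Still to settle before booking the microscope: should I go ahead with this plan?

Whether droplets appear depends mainly on charge balance and salt. At pH 7.4, lysine side chains are almost fully protonated and ATP carries roughly three and a half to four negative charges, so 20 mM residues and 5 mM ATP are close to matched. Disodium ATP is acidic enough to overwhelm weak HEPES, but both stocks are being adjusted before mixing.

Something the single-component controls would not reveal is salt carried in with the reagents. Poly-L-lysine usually comes as the hydrobromide, and dissolving it directly retains that counterion. As a rough estimate, the mixture would contain 20 mM bromide and 25 mM sodium. Salt weakens coacervation, but these levels should be tolerated by chains tens of residues long at such high concentrations, so dialysis is unnecessary. Even overlooking bromide when weighing would give roughly 12 mM residues, which should still produce droplets.

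A sample could also be full of droplets yet yield no useful movies, because they solidify, stick to the glass or finish merging too early. Short poly-L-lysine and a small, rapidly exchanging partner such as ATP favour liquid droplets. PEG limits spreading and pinning, sealing limits evaporation, and immediate recording catches the period when droplets settle and collide. Small droplets may round up between frames, but the aim is to show and count fusion, which does not require resolving relaxation times. Requiring a merger followed by rounding also helps distinguish fusion from droplets passing at different depths. Spontaneous ATP hydrolysis should be negligible over twenty minutes at room temperature, and DIC should give ample contrast without a dye.

The risk of failure looks low, and none of these concerns warrants altering the preparation. Book the microscope and go ahead as planned, since the conditions are very likely to provide usable teaching clips.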